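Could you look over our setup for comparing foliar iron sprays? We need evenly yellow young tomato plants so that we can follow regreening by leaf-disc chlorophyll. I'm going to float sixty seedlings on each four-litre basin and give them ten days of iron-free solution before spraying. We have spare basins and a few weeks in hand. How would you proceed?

First compare sixty seedlings per basin with ten, which gives 400 ml each, including iron-fed controls for both. Crowding keeps iron-starved hydroponic Arabidopsis greener, and if tomato behaves similarly, your sprays would have less to correct. Use full-strength manganese and zinc throughout, since they drive some of the yellowing in Arabidopsis.

Measure young-leaf chlorophyll after ten days. Should neither density yellow, check iron carry-over, manganese, zinc and sulphate. Should both yellow clearly, stay with sixty. Otherwise, switch to ten per basin if those plants are yellower.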